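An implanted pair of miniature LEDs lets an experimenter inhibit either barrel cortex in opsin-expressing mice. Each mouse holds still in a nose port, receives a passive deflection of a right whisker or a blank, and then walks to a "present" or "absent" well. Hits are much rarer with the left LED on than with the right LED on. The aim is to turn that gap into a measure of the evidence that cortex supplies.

Reading the gap as lost evidence could count a choice bias twice. To see why, write the log odds of "present" at amplitude A as b0 + b1A. Let contralateral silencing remove a fraction f of sensitivity, and let hemispheric imbalance push choices by c.

- With no light, the log odds are b0 + b1A.
- With contralateral light, they are b0 − c + (1 − f)b1A.
- With ipsilateral light, they are b0 + c + b1A.
- With both lights, they are b0 + (1 − f)b1A.

Ipsilateral minus contralateral equals 2c + f × b1A, which can be large even when f is tiny. No light minus bilateral leaves only f × b1A.

Therefore interleave all four conditions at every amplitude, including zero, and confirm equal suppression per site by recording. Fit each logistic curve and estimate f = 1 − (bilateral slope/no-light slope). Unilateral fits alone can miss a small slope loss.

Equal and opposite pushes are an assumption, and reports from different laboratories disagree. Before trusting f, check that the bilateral intercept and false alarms return to baseline.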